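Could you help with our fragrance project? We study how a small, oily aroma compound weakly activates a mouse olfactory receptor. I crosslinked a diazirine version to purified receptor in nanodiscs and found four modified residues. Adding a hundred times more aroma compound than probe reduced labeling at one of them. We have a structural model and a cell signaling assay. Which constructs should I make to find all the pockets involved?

Prioritize the protected site, but treat the other three as undecided. A weak odorant can fail to displace a probe from a real pocket even at that excess, though nobody knows how commonly. Vary the probe across its active range, and favor residues whose labeled fraction rises early and then flattens. Pursue unprotected residues with that pattern when they reproduce and your model or signaling data support a pocket. Dock both compounds in the active state, searching up to two helical turns from each label. Mutate the lining residues, then measure basal and odorant-evoked signaling.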